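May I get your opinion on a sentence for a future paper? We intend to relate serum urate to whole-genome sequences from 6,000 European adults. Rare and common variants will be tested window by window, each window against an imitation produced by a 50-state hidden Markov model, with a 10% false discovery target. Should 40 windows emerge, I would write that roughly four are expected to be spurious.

What catches my eye is the pairing of that generator with separate window tests. In simulated European-like sequences thinned to one variant per correlated cluster, the pairing overshoots its target for rare and common variants alike. Whether real genomes follow suit is unsettled, but if yours do, four is an undercount.

Before writing that sentence, take a representative 200 kb of your processed genotypes and simulate a few hundred traits whose causal variants you choose. Run the pipeline on each, recording the share of selected windows that lack a causal variant, or zero if none is selected. Average rare and common variants separately. If nearly every run is empty, enlarge the effects and start again.

Keep your sentence if both averages are at most 10%, allowing for simulation error. If either is higher, publish the simulated rate. Alternatively, keep one variant per cluster at |r| > 0.75 and use five jointly generated sets of sequential knockoffs, imitations made by regressing each variant on its neighbours and their imitations, then adding shuffled residuals to the fit. These hold the target in those simulated sequences. Rerun the check after switching.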